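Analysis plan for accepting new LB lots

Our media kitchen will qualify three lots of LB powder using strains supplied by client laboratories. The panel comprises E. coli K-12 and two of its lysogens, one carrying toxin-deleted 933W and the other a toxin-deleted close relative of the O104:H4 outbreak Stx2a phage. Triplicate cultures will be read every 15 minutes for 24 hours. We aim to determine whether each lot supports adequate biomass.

An endpoint OD reflects the biomass formed minus whatever has since lysed. Lysogens of outbreak-type phages can grow normally in plain LB and then apparently self-induce as stationary phase begins, ending at around 10-30% of the parental OD. A simple endpoint threshold could therefore reject good powder.

Acceptance will rest on the phage-free parent. For each lysogen and lot, we will tabulate doubling time, peak OD, final OD and 1 − final/peak. We will also assay exponential starters and final whole cultures by qPCR. With ΔCt defined as phage Ct minus chromosomal Ct, the copy increase is 2^[ΔCt(starter) − ΔCt(final)]. A decline accompanied by a large increase will be recorded as probable induction, with viable counts to check death and colony PCR to check prophage retention.

We anticipate a crash in the outbreak relative, provided its induction and lysis genes are intact. This is an extrapolation from limited evidence on undeleted phages. We make no such prediction for 933W, which can release no detectable phage uninduced. Pilot curves and uninduced titers will establish each strain's baseline.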